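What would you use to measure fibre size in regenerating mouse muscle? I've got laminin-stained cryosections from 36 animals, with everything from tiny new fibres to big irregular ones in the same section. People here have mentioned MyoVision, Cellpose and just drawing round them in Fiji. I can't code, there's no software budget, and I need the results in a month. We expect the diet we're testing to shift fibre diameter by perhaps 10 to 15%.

I'd use Cellpose to find the fibres, then measure them in Fiji with the LabelsToROIs plugin. Both are free and need no coding, although installing Cellpose means pasting a few commands. It generally copes well with mixed sizes and irregular shapes, and you can retrain it by correcting its mistakes.

Make minimum Feret diameter your main measurement, because oblique cutting affects it much less than area. Image whole sections at 10x or 20x if you can, at the same level of each muscle. Otherwise, sample systematically across the injury, aiming for at least 500 fibres per animal. If you have DAPI, analyse centrally nucleated fibres separately so that uninjured ones don't dilute the effect.

Spend the first week on about six images covering both diets and your best and worst staining. Start with the default model and, if it misses tiny fibres or splits big ones, correct those images and retrain. Save the masks as PNGs, load them into LabelsToROIs and use one fixed erosion to bring the outlines to the inner edge of the laminin. Check that results are in microns, and keep any minimum size filter low enough to retain new fibres.

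Before running everything, hand-trace about 100 fibres in each of four fresh images, two per diet. Trace every fibre in a preset region with the masks hidden, so you include any that Cellpose misses, since losing the smallest or largest could shrink a real diet effect. I'd want mean diameters to agree within about 3 to 5%, with similar errors in both groups. Then freeze the settings and process all 36 animals under coded names over two weeks, checking the overlays and leaving the last week for analysis.

MyoVision is worth trying if Cellpose won't install or runs too slowly, but check the smallest fibres carefully. Tracing 200 systematically sampled fibres per animal is a workable fallback, at roughly a week's effort.

Compare one mean or median per mouse, and plot the size distributions too. With two groups of 18 and 10% variation between animals, you'd have about 80% power to detect a 10% shift.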